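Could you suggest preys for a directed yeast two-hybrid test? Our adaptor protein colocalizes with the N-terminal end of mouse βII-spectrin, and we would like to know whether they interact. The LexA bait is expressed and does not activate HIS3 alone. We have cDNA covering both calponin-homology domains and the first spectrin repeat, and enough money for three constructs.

Order these fragments, in this priority.

1. Make 185–411, which lacks CH1 and the first helix of CH2 but keeps the remaining CH2, linker and first repeat. This is the essential construct. The helix can inhibit binding, so a conventional panel with CH2 always intact may be falsely negative throughout.
2. Make 169–411, which restores the helix. It tests for inhibition and accommodates a partner that needs the complete domain.
3. Make 1–411 if CH1 binding is plausible. Otherwise, use the shorter junction fragment 231–349.

Spot equal amounts of each strain, with empty-vector controls, across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Without this inhibitor, feeble and robust interactions can look identical. Much greater tolerance with the first prey than the second points to inhibition by the helix, provided a blot shows that both are expressed.

An opened fold may bind indiscriminately, so follow any positive with adaptor point mutants and a paralogue cut at the equivalent position. The benefit is known for only a few partners, and your matched pair will show whether it extends to yours.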